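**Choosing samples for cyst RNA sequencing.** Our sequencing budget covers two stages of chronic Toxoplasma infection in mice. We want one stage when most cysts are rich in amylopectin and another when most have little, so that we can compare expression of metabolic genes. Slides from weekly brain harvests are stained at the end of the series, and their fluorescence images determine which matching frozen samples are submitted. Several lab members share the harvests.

The selection is only trustworthy if everyone preserves slides the same way. Fixing and storing in −20 °C methanol lowers periodic acid–Schiff fluorescence. Used throughout, it preserves the trend but can make rich cysts miss the cutoff. Used for only some harvests, it can send the wrong week for sequencing.

1. **Fix with 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes, and store in PBS at 4 °C.** This is the critical step for strong signal. Insoluble amylopectin does not need the alcohol that protects glycogen, and methanol storage after paraformaldehyde remains untested.
2. Log each slide's handling, and compare short and long storage within one preparation. Evidence on preservation is only qualitative, and no maximum holding time is known.
3. Before staining, incubate one control with 10–25 units of amyloglucosidase in citrate buffer, pH 4.6, overnight at room temperature, and another with buffer alone. Losing most signal to the enzyme confirms specificity.
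4. Give three tap-water washes, exactly 5 minutes in 0.5% periodic acid, exactly 10 minutes in darkness in Schiff reagent diluted 1:10 in tap water, and ten more washes. Strict timing keeps the weeks comparable.
5. Label walls with fluorescein-conjugated Dolichos lectin, because it marks the boundary despite this chemistry. Put antibodies and nuclear stains on separate slides, since they fare poorly.
6. Capture red-channel central sections of roughly 30 randomly chosen cysts per week. Use one exposure below saturation so that the richest cysts remain distinguishable.
7. Bin the pixels, starting from boundaries of 10, 25 and 50 on the 8-bit scale. Tune these once for the whole series, and divide each count by the cyst's total to allow for size.
8. Rank the weeks by median high-bin fraction, inspect the spread and submit the two extremes. Exclude differently fixed slides, because their rank would partly reflect handling.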